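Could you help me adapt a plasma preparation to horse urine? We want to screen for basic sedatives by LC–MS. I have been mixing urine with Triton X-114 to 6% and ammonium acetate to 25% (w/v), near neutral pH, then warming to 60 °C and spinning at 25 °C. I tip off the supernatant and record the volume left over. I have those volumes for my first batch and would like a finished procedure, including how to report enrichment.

First find out what your leftover liquid contains. In plasma, 20–30% ammonium acetate can put the surfactant in the middle of the tube, with aqueous liquid both above and below. Tipping then leaves the bottom liquid behind to swell your volume, dilute the sedatives, and carry salt into the instrument. That arrangement is known from just one plasma system, so check it in urine.

1. Prepare a pilot tube at each salt level you might use. After spinning, count the layers and find the viscous one, which is your extract.
2. Pour away the upper aqueous layer. If there were only two layers, with surfactant underneath, the isolation is finished.
3. If there were three, guide a microsyringe needle to the floor of the tube and slowly draw out the lower aqueous layer. This is the essential addition, and it must precede any measurement or solvent.
4. Spin again to reveal any aqueous liquid you missed.
5. Measure the surfactant volume, Vs, and then dilute with ethanol.
6. Report theoretical enrichment as Vsample/Vs, saying whether Vsample is the urine or the whole mixture, and allow for the ethanol dilution. The phase ratio is Vs divided by the combined aqueous volumes.
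7. Assay the removed liquids for lost drug. Determine recovery from urine spiked before extraction against extract spiked afterward, and evaluate matrix effects separately.

If the pilot shows three layers, repeat your first batch. A lower layer as large as the extract would have made enrichment look half its true size, however well the replicates agreed.

Also try 10% salt, which may give two layers and spare you the syringe. If recovery of these basic drugs is too low there, raise the pH toward 10 before adding salt, and inspect the layers again.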